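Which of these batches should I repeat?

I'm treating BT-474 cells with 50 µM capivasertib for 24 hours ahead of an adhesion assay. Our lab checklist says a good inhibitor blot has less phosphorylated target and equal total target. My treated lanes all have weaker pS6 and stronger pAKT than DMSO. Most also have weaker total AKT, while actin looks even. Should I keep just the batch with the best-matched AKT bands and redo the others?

Don't discard any yet. Capivasertib is ATP-competitive, and at that dose and duration it can lower total AKT. Weaker AKT and pS6 with intact actin fits a working treatment. Picking the best-matched AKT bands might select your least effective dosing.

The stronger pAKT is also typical, because drug-bound AKT can be heavily phosphorylated while inactive. Decreases occur in some settings with this class, for unclear reasons, so establish your own expected direction.

Treat about three independent batches as a pilot, adding pPRAS40 or pGSK3β and a viability check. For every antibody, calculate (band/actin in drug) / (band/actin in DMSO). Avoid relying on pAKT/AKT, which climbs whenever AKT alone drops.

Then rewrite the checklist so that a batch passes on even actin and reduced pS6, backed by the second downstream marker. State that total AKT may fall but doesn't have to. Choose cutoffs that separate treated samples from the scatter among DMSO replicates, and fix them before collecting adhesion data.

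At 50 µM, even a passing blot won't prove that an adhesion change is specific to AKT.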